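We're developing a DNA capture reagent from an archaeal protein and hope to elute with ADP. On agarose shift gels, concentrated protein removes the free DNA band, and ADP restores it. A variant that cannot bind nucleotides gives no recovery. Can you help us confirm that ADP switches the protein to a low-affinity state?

First find out whether ADP simply stops the protein from precipitating DNA. That would also restore the band, and would also fail in your variant. Reimage with the wells included, and measure free DNA, discrete complex, smear and well signal against the DNA-only lane's total. If recovery comes from wells or previously missing signal while the complex persists, suspect improved solubility. Then choose conditions where little pellets, spin, and measure Kd in solution. Call it an affinity switch only if saturating ADP raises Kd well beyond replicate variation and any shift from a nonbinding analogue.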